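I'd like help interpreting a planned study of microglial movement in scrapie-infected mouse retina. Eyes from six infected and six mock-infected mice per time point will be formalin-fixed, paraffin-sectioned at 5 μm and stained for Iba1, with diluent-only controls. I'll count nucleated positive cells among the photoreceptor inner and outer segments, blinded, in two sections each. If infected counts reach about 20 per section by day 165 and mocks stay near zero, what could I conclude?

Let's scale up the count. A section roughly 4 mm long samples about 10 µm of depth once we allow for nuclear size. Twenty cells then means roughly 500 per square millimetre, or several thousand per retina. Enlarged nuclei might inflate that modestly, but cannot turn nearly zero into twenty.

Could blood monocytes, which also carry Iba1, supply most of them? We would need thousands of recruits, and our total does rival the normal resident population. However, microglia sit only tens of micrometres away, can cover that distance within hours to days, and have weeks for the one or two doublings needed. Prion disease characteristically produces local microglial proliferation with little blood-cell recruitment, so a monocyte majority is the less likely explanation, although Iba1 cannot exclude it.

Debris or pigment could also mimic staining, but requiring a nucleus and checking infected diluent-only sections makes twenty false cells implausible.

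We could conclude that scrapie causes marked accumulation of Iba1-positive phagocytes among the inner and outer segments, most likely microglia that moved outward and multiplied. Their origin and movement remain inferences from fixed sections, and the counts would not show whether they cause photoreceptor damage or respond to it.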